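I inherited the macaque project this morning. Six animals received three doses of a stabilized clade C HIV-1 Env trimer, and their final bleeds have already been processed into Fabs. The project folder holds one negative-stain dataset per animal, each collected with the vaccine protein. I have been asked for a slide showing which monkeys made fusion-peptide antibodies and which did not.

I can't fill the "did not" column yet. Conserved gp41 responses can go unseen on the vaccine trimer and appear on a relative, perhaps because dominant strain-specific binders drop away. I'll choose a stable, native-like clade C trimer these monkeys never received, confirm ELISA binding, and image all six Fab samples with each trimer separately. A site seen on either counts, since the newcomer may lose gp120 responses. Support for this is limited, so I'll check the remaining negatives by competition and label them "not detected with these probes."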